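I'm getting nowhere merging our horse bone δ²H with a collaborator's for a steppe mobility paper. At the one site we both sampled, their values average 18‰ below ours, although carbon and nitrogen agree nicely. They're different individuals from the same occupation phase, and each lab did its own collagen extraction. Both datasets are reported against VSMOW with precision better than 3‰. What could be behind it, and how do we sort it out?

Most likely it's a method offset between the labs. Reporting against VSMOW with good precision doesn't make collagen values comparable, and carbon and nitrogen wouldn't reveal the problem.

First compare how you handle exchangeable hydrogen. One lab may report total and the other non-exchangeable values, or you may equilibrate and dry differently. Ask whether the exchangeable fraction was measured or assumed. Online vacuum equilibration at 60°C can give only about 6%, so borrowing the usual offline figure of about 20% can shift results by tens of per mil. Not every lab finds it that low, so each should check its own with two waters. Next compare the values assigned to your standards. The keratins CBS and KHS were revised upwards by about 40‰ and 19‰, so an email and a recalculation could settle it. Then ask about reactors, since glassy carbon tends to give lower collagen values than chromium. Extraction differences usually matter less.

To test it, swap about ten existing collagens spanning your range and run them in triplicate in both labs. If the gap persists, it's analytical. Regress one lab on the other, use a constant offset only if the slope is indistinguishable from one, and carry the uncertainty forward. If the gap vanishes, have both labs extract the same five bones. Agreement there means the horses really differ, which is plausible with small groups of mobile animals.

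Don't simply add 18‰, as that could erase the signal you're studying. If swapping is impossible, analyse patterns within each dataset, or include lab as a model term and state that it rests on one shared site.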